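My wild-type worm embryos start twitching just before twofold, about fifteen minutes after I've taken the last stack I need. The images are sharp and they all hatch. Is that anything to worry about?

No, that's normal. Body wall muscles start contracting at around 1.75-fold, so twitching just before twofold is right on schedule. With sharp images and every embryo hatching, there's no reason to change your setup.

Your fifteen-minute margin is enough. If you later image mutants or change the temperature, choose the last stack by embryo stage, since the timing may shift.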